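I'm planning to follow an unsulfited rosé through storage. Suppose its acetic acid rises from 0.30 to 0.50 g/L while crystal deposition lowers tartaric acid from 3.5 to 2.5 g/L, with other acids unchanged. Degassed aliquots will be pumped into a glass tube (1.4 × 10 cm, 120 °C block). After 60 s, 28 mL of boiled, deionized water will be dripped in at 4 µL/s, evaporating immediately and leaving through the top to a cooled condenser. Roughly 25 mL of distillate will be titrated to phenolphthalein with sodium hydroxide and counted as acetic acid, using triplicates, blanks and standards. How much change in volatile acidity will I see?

The expected signal is the acetic acid increase, 0.20 g/L or about 3.3 mmol/L. The question is whether the still transfers that increase faithfully while leaving the changing tartaric acid behind.

Carryover deserves a look because losing 1.0 g/L of tartaric acid removes acidity equivalent to 0.80 g/L of acetic acid. Transferring a quarter of it would erase the rise, and transferring 2.5% would shrink the rise by a tenth. However, tartaric acid and its salts are effectively nonvolatile and should not decompose appreciably at 120 °C, so they would have to travel as spray. Water at 4 µL/s makes roughly 7 mL of steam per second, rising at only about 5 cm/s. Some spitting is possible, but with a small aliquot most droplets should fall back or strike the wall. Even 1% carryover would cost just 0.008 g/L.

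Drying could also retain acetic acid as acetate. However, the remaining tartaric acid, bitartrate and other fixed acids supply ample protons, and nearly two hours of steam passage continually removes the free acid. Acetic acid leaves mainly in the early distillate, so collecting 25 mL from 28 mL of added water does not imply a proportional loss.

Lactic acid can partly distil from a hot residue and raise the absolute readings. Its concentration is unchanged, however, so its contribution should largely cancel between time points.

Volatile acidity should therefore rise by about 0.20 g/L as acetic acid, from roughly 0.30 to 0.50 g/L, possibly with a small positive offset in both values. This corresponds to about 0.33 mL more 0.010 M sodium hydroxide per millilitre of wine distilled. The tartrate deposition will lower total titratable acidity but have a negligible effect on this measurement.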